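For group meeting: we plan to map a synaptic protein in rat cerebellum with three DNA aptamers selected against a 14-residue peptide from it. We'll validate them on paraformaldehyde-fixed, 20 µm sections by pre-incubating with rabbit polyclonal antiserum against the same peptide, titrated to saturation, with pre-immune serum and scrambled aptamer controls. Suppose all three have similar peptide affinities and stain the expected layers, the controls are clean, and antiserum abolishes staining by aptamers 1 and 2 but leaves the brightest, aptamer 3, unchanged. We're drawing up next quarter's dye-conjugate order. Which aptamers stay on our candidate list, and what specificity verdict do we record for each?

Competition tells us whether antibody and aptamer get in each other's way. For aptamers 1 and 2, loss of staining with antiserum, but not with pre-immune serum, argues against serum nucleases or general masking and points to the intended sequence. With clean scrambled controls and the expected layers, that is good support, although a related epitope shared by another protein remains possible.

Could the block simply have been too weak for aptamer 3? Antibodies penetrate 20 µm sections less readily than aptamers do, but our antiserum was saturating and removed the other two signals through the same thickness. Similar peptide affinities also make it unlikely that aptamer 3 alone displaces bound antibody. More serum would teach us little.

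The harder question is whether both can bind at once. Fourteen residues is a small target, so we would usually expect an antibody to obstruct it. Yet a polyclonal response to a short peptide can concentrate on one end or one conformation, and saturation only fills the sites those antibodies recognise. Aptamer 3 might bind another face, or a form of the fixed protein that the serum misses. Unchanged staining therefore cannot establish that it is nonspecific.

Equally, its brightness cannot clear it. A folded DNA could bind an abundant neighbour in the same synaptic layers, and scrambling would destroy that binding too. Adding free peptide would not settle matters, since occupying the aptamer's binding pocket could suppress both intended and unintended staining. Only removing the protein separates these explanations cleanly.

We will keep all three on the candidate list, recording 1 and 2 as specificity supported by competition, and 3 as not competed, specificity unresolved. We will order conjugates of 1 and 2 now, with reasonable confidence. Off-target binding is a substantial risk for 3, so its order waits until our existing stock shows loss of signal in identically fixed knockout or knockdown material.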